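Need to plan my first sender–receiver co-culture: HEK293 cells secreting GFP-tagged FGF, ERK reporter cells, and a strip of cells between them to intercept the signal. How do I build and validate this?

I'd use secreted FGF8b tagged after its signal peptide, ERK-KTR-mCherry NIH3T3 receivers, and interceptors displaying a membrane-anchored GFP nanobody.

First, serum-starve receivers for four hours and image their response to sender-conditioned medium for an hour. Compare parental medium, 25 ng/ml recombinant FGF8b and 100 nM PD173074, which should block signalling. Confirm intact fusion by western blot and that interceptors accumulate GFP-FGF8b from conditioned medium, since a compatible tag doesn't guarantee capture. If they don't, try displaying an FGF8b-binding receptor isoform, such as FGFR3c, and recheck.

Seed a three-well silicone insert on fibronectin-coated glass, about 30,000 cells per well. Its lanes span millimetres, so use a stencil for a 100 to 200 µm strip if signal falls short. Overlay with 0.5% low-melting agarose, because convection carries FGF over the cells, and omit heparin.

Measure ERK activity against distance over 24 hours, comparing nanobody and non-binding strips. If neither responds, try sender islands surrounded by nanobody-expressing cells mixed with reporters.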